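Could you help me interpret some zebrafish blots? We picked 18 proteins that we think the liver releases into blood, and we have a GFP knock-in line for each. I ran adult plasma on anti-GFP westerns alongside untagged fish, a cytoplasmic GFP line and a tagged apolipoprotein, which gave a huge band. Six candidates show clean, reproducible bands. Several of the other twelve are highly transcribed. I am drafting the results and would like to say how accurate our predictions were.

First measure how often your blot misses real plasma proteins. Tags can disrupt secretion or be cleaved off, and background hides faint bands, so half or more may be missed. One abundant apolipoprotein cannot reveal that.

Blot at least five established plasma proteins with comparable knock-in tags, spanning your candidates' abundance, size and processing. Score them identically, keeping blanks in the tally. Multiply the fraction detected by 18. If that gives about six, your result is compatible with a good list, although small panels are imprecise. Call all twelve blanks inconclusive, since high transcription does not guarantee detection.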